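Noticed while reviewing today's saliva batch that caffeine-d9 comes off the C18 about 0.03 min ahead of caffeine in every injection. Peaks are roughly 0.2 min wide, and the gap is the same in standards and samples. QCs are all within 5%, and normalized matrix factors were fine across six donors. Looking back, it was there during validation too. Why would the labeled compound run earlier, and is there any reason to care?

That's a normal deuterium isotope effect, and your assay is fine. Bonds from carbon to deuterium are slightly shorter and less polarizable than those to hydrogen, so the labeled compound interacts a little less with C18. Nine deuteriums make the difference visible.

It matters only if the two peaks experience different ion suppression. Your gap is about 15% of the peak width, so they largely overlap, and your matrix factors and QCs show that the internal standard is compensating. Report the batch as usual.

If a future column or gradient change widens the gap, recheck matrix factors. Carbon-13 labeled caffeine would coelute, but there's no reason to switch now.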